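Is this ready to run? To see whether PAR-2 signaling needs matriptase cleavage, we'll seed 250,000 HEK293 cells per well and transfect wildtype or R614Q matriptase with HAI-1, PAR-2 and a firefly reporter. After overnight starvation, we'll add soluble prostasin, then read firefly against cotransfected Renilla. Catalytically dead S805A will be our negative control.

Uneven transfection is the usual objection, but your Renilla normalization covers it. What gives me pause is that an encounter which normally happens on a membrane will have one participant in solution. Membranes gather proteins and favour productive arrangements, so real partners can seem indifferent without them. Trimers of the neuronal scaffold gephyrin, for example, yield no lasting complex with a shortened form of their partner collybistin until brain lipids are included.

In your plan, prostasin is the displaced participant, and the sluggish R614Q zymogen probably needs it anchored nearby. You would get a flat mutant beside a healthy wildtype and wrongly infer a need for cleavage.

Change the stimulus first. Soluble prostasin gives a false negative with R614Q, whose signal is close to wildtype when active, membrane-anchored prostasin is coexpressed. Put 100 ng of full-length prostasin plasmid into the transfection, matching 100 ng each of matriptase, HAI-1 and PAR-2, and add no protein. Keep S805A, add inactive S238A prostasin and empty-vector controls, and normalize each prostasin condition to its own no-matriptase wells.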